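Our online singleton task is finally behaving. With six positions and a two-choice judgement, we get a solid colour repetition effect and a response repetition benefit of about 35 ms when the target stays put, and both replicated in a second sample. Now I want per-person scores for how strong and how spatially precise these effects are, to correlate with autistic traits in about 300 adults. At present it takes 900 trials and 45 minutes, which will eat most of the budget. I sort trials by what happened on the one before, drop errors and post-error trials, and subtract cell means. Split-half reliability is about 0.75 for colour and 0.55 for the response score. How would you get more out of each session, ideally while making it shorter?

I'd replace cell subtraction with one hierarchical regression on trial-level log RT. Include colour repetition, response repetition, distance between targets and the response-by-distance interaction for lags 1 to 8, coded before exclusions, with individual slopes. Add target position and practice trend to absorb noise. Keep post-error trials with their own slowing and repetition terms. Estimate the trait association inside the model so that score uncertainty carries through.

Then enrich the sequence. If positions are random, only about 150 of your 900 trials repeat location, which starves the response score. Making a third repeat gives you 200 in 600 trials, or 30 minutes. Expect response reliability only around 0.6 from that alone, with colour dropping to about 0.67 before modelling gains. Frequent repeats can create expectations, so pilot it, and keep positions random if the effect changes.

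Precision will be hardest, because a six-position ring gives only four distances. Response priming can also look entirely position-specific one trial back yet reach other positions from older trials, so a one-back precision score may be mostly noise. That transfer isn't well established, so check your existing data: sum response matches (+0.5) and mismatches (−0.5) over lags with exponential decay, and compare equal, same-position-only and distance-graded weights on held-out blocks. If graded wins, contrast adjacent and farther positions, adjusted for the same-position effect and separating lag 1 from pooled older lags, as individual fitted widths will be unstable. If precision is central, use continuously varying positions and oversample small separations.

Before paying anyone, fit the model to the first 450, 600 and 750 trials of your existing sessions, estimating halves separately to compare reliability. With 300 people and reliability near 0.6, you can detect true correlations of roughly 0.22.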